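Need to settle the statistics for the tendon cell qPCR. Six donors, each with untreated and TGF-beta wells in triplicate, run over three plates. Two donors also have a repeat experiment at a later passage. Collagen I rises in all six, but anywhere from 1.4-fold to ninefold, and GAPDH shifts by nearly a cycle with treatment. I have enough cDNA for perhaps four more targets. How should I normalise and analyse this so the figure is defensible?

Drop GAPDH as the sole reference, normalise to two or three validated genes, and run a paired analysis on delta Ct with donor as the unit, so n is six. TGF-beta can stimulate glycolysis, so the GAPDH shift may be biological, and one cycle distorts your fold changes about twofold.

1. Spend three of your four targets on candidate references, such as RPLP0, TBP and YWHAZ, keeping one in reserve. Avoid ACTB, which responds to TGF-beta. Check that efficiencies are about 90 to 110%.

2. Compare treated and untreated Ct values at equal RNA input. If the candidates hold steady, GAPDH is regulated. If they all move with it, suspect input or reverse transcription, which normalisation should correct. Average the Ct values of the stable genes. If only one holds, use your reserve for another candidate.

3. Check the plate layout. Plate effects largely cancel when a donor's treated and untreated samples share a plate for each gene. Rerun any split pairs together, or correct them with a shared calibrator if you included one.

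4. Subtract the reference mean from the collagen Ct, then average the triplicates to give one value per donor and condition.

5. Use the comparable early passage from all six donors, and show the two later repeats as supplementary data. If passages already vary widely, averaging repeats within each donor is also reasonable.

6. Run a two-sided paired t-test on delta Ct. Convert the mean difference (untreated minus treated) and its 95% confidence limits to fold changes by raising 2 to those powers. A Wilcoxon test is an alternative, but with six pairs its smallest two-sided p is 0.031.

7. Plot each donor's fold change on a log2 axis, with the geometric mean, confidence interval and a line at one.

That spread is believable for primary cells. Recalculate before claiming that all six respond, though: if GAPDH expression rose, you have underestimated induction, but if it fell, the 1.4-fold increase could disappear.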